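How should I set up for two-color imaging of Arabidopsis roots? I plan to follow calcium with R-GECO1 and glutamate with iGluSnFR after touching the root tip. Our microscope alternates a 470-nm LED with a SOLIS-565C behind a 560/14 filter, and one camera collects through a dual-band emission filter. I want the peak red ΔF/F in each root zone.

Put a 450-nm longpass in the excitation path as a cheap precaution. That 565-nm LED has a secondary peak near 425 nm that can slip through the 560/14. It might excite iGluSnFR, whose light your emission filter would admit to the red frames, although nobody has established that the amount matters.

Next, image iGluSnFR-only roots and matched unlabeled roots under both LEDs. Scale the blank-subtracted 565-nm signal to your experimental green brightness. If it is appreciable beside R-GECO1, compare with and without the longpass to test for violet leakage. If it is negligible, calculate red ΔF/F directly.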